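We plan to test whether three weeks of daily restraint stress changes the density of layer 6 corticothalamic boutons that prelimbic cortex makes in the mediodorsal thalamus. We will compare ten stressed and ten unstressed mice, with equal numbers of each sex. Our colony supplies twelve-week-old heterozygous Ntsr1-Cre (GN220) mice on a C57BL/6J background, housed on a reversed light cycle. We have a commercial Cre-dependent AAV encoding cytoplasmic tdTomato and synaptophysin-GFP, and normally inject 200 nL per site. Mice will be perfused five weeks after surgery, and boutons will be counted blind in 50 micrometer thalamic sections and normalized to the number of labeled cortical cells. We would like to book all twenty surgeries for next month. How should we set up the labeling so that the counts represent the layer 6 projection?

The obvious setup is to inject the Cre-dependent reporter into prelimbic cortex and let Ntsr1-Cre select layer 6 corticothalamic cells. That requires Cre to be expressed in those cells in this particular area. The line's reputation rests mainly on sensory cortex, and a BAC transgene need not behave alike across regions. Medial prefrontal labeling could be sparse or unrepresentative, and nothing stated establishes otherwise, though labs report mixed results on whether Ntsr1-Cre lines label layer 6 there. A correct genotype or excellent labeling in visual cortex would not settle it.

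Normalizing to labeled cells would not rescue the counts either. It corrects for how many cells are labeled, but not for which ones. If prelimbic cells express little Cre, a 200 nL injection might label a small subset, or mainly neighbors reached by its edge. Both groups could then give consistent counts of the wrong population, and more virus would only increase the spread.

Retrograde Cre delivery from mediodorsal thalamus would avoid dependence on the line, but prelimbic layer 5 also projects there, so it would sacrifice the required specificity. Another driver, such as Syt6-Cre or Foxp2-Cre, is plausible but would need its own validation.

The remaining concerns are smaller. Five weeks is ample for expression, synaptophysin-GFP distinguishes boutons from passing axons, and sex balance and blind counting protect the comparison. None of these shows where the boutons originate.

The twenty surgeries should therefore wait for a pilot in about three colony mice. Each should receive the intended 200 nL reporter injection in deep prelimbic cortex and a Cre-independent retrograde tracer, such as far-red cholera toxin B, in mediodorsal thalamus about a week before perfusion at five weeks. The line is suitable if tdTomato marks a substantial share of traced layer 6 cells within the injection site, with little labeling in layer 5 or adjacent areas and clear GFP puncta in the thalamus. Otherwise, the cohort should use another layer 6 driver that passes the same test.

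Inadequate prelimbic labeling is an inferred risk rather than a certainty, but it is likely enough that next month's bookings should cover only the pilot.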